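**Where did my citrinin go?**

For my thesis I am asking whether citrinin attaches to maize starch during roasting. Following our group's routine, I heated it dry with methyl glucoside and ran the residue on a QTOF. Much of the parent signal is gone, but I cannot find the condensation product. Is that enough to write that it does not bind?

Citrinin can disappear on heating with methyl glucoside without giving detectable conjugates, although it does form them with starch. Nobody knows why. Your data therefore neither demonstrate nor exclude binding.

Start again with 100 mg starch, 100 µL water and 200 µL of 1 mg/mL citrinin in acetonitrile. Let triplicates evaporate overnight, then roast them open at 140 °C for an hour. Add 2 mL water plus 100 µL heat-stable α-amylase and hold at 95 °C for 30 minutes. Precipitate a cooled aliquot with four volumes of acetonitrile, spin, dilute with an equal volume of water, and inject.

Your mass list also needs changing, because the plain condensation product is barely detectable. Take away CO₂ in addition to water, giving positive ions at 369.1544 for one glucose and 531.2072 for two. Expect several isomers ahead of citrinin, and use a 5 ppm window with starch-only and toxin-only controls.

NMR confirmation is lacking, so check for yourself: heat 20 µg citrinin with 200 µg glucose at 160 °C for 10 minutes. Substituting ¹³C₆-glucose should move 369 up by 6.020.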